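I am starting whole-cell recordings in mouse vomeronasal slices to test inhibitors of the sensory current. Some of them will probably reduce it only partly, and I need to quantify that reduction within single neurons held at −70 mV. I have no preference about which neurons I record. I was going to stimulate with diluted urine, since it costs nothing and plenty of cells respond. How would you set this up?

Switch your stimulus to 10 nM 17β-estradiol 3,17-disulfate (E1050), and screen apical neurons until you find responders. They are uncommon, from about a tenth of cells to under one percent, but you can plan on approximately 500 pA from them. Urine at 1:100 supplies only a few picoamperes, leaving a 20% effect at noise level, while the same effect on the steroid response is about 100 pA. Express inhibition as 1 − I(drug)/I(control) within each cell. That amplitude is not widely replicated, so verify its size and stability in your preparation first.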